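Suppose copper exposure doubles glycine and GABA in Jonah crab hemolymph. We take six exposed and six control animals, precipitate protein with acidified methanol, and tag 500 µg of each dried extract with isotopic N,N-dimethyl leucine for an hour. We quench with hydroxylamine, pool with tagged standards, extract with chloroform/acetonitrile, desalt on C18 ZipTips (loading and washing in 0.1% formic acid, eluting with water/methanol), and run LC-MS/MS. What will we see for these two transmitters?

The step I would look at hardest is the C18 cleanup. Free glycine and GABA barely bind C18, so their recovery depends on how much hydrophobicity the tag adds. Dimethyl leucine contributes an isobutyl side chain, but also a tertiary amine that is protonated in 0.1% formic acid. The products are small, polar cations, with neutral masses of about 216 and 244 Da, resembling hydrophilic dipeptides. They may be retained modestly on an efficient analytical column, but a ZipTip has less than a microlitre of resin, and ordinary washes pass tens of bed volumes through it. Formic acid provides little help through ion pairing, and residual acetonitrile would weaken binding further. I would expect most of both derivatives to leave in the load and washes.

You might hope that the tagged standards would correct for this. Because you pool before cleanup, exposed, control and standard channels will be lost nearly equally, so the loss should not turn a twofold difference into a true 1:1 ratio. However, that correction only works while enough signal remains to measure. Glycine is abundant in crustacean hemolymph and might survive as a measurable remnant, whereas the much scarcer GABA has little margin.

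The likeliest result is therefore weak, erratic or missing signals for both transmitters, including their standards, while more hydrophobic tagged amines come through better. GABA is especially likely to be unquantifiable. Any glycine signal comfortably above background should still show roughly the doubling. Before using the crab samples, take tagged standards through the cleanup and compare the input, flow-through, washes and eluate. If they break through as expected, switch to a cation-exchange cleanup validated at your salt load, or omit the tips and use a separation suited to polar compounds, such as HILIC.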